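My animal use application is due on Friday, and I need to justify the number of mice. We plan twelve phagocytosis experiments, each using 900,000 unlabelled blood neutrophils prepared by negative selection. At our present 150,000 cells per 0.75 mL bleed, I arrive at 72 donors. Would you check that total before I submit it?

Scaling up from current yield is the natural approach, but it may build in an avoidable loss. Platelet-coated neutrophils are recovered poorly by negative selection, even after washing. If CD41 staining shows they are common, request an isotype-controlled pilot of donor platelet depletion, using about 2 µg/g intravenous anti-GPIbα several hours to a day before bleeding. Confirm over 90% depletion, better recovery, no activation and normal phagocytosis. Then recalculate donors per experiment as 900,000 ÷ (measured yield per mL × 0.75), rounded up. Your total might halve, but evidence is limited, so keep 72 as the provisional figure.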